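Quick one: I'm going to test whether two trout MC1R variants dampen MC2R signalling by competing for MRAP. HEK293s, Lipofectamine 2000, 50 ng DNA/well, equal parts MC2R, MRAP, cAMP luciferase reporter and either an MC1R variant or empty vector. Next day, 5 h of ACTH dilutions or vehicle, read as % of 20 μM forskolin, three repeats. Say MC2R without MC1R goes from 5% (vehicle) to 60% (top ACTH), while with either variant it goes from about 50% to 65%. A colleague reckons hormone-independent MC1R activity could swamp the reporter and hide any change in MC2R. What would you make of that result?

My eye goes first to the vehicle wells. Adding MC1R takes them from 5% to 50% without any hormone, which is about four-fifths of the whole response MC2R gave to ACTH. MC1Rs are often constitutively active, and five hours of luciferase accumulation can turn modest basal cAMP into a large signal. MC2R has little basal activity, so MC1R is the likeliest source.

Is that enough to hide a change? The ACTH increment falls from 55 points to 15, and induction from 12-fold to 1.3-fold, which looks like dampening. But the top response hasn't fallen. If the signals simply added, an untouched MC2R would reach about 105%, yet cAMP reporters saturate, and forskolin doesn't necessarily mark the ceiling for receptor-driven responses. It also acts on any reporter-bearing cells that lack functional receptors. An intact MC2R running into a plateau and a strongly inhibited one could therefore both give 65%, and subtracting baseline won't separate them.

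I also can't assign the remaining 15 points to MC2R, because ACTH activates MC1R too. Even with MC2R completely silenced, MC1R could plausibly supply that much, so a shifted EC50 would be ambiguous as well.

I think your colleague is right. The result suggests that both variants are constitutively active, but it neither shows nor excludes competition for MRAP. I'd run each variant with MRAP and reporter but no MC2R, across the full ACTH series, expecting the high baseline to persist. Then I'd titrate MC1R down at constant total DNA, or use a signalling-dead version that still reaches the surface and binds MRAP. Most directly, I'd measure surface levels of tagged MC2R with and without MC1R, at limiting and excess MRAP. A loss of surface MC2R that extra MRAP reverses, and that an unrelated receptor doesn't cause, would support competition.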